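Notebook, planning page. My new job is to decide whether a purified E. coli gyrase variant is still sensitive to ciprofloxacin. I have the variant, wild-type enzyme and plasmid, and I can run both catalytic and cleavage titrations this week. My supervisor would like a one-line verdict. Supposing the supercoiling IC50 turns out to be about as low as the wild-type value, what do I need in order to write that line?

I need to know how much DNA the drug makes this enzyme break. A low IC50 only tells me that catalysis is inhibited. An E. coli gyrase variant can keep a low ciprofloxacin IC50, yet cleave less and make cells less susceptible. Adding CC50 won't rescue me, because even a tiny curve has a halfway point.

So I'll take both enzymes to saturating drug at the same protein concentration, each with a drug-free lane. Ciprofloxacin mainly causes double-stranded breaks, so I'll score the linear band. My net plateau will be the percentage of input that is linear at saturation minus the percentage without drug. I'll plot those values unscaled and report them with both midpoints.

If the variant falls far short, fewer trapped complexes is the likely explanation, though weak enzyme could contribute. It would be worth repeating the saturating reactions with drug-free catalytic activities matched, since a surviving gap would argue against just a poor preparation.

My line will read "evidence for resistance" if the plateau collapses, and "sensitive" only if potency and plateau both largely hold.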